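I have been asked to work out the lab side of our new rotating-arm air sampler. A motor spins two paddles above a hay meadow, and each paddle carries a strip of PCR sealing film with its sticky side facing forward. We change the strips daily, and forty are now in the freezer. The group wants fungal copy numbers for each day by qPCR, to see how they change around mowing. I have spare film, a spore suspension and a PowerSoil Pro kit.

The motor changes how spores arrive, but I still have spores stuck in glue. Soaking them off in acetone or ethanol and extracting the dried residue could cost me the whole signal, so the strip itself must go into the bead tube.

That requires glue that survives beating. Microseal 'B' does, whereas carbon tape sheds clumps. I will check our brand and inspect a spiked, beaten spare.

I will fold each 3 × 1 cm piece loosely, with only its edges touching, and add 800 µL of lysis buffer. One set is three 45-second cycles at 4.5 m/s with 15-second pauses. I need two sets, with ice after each, before finishing the kit and eluting in about 36 µL.

Recovery should roughly match that from pipetted spores, but the evidence is slim and may not cover meadow species. First, then, I will dry tenfold spore dilutions onto film overnight and extract them beside matching film-free aliquots, clean film and reagent blanks. Film copies divided by film-free copies should be near one. If anyone greases the paddles, I must validate again.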